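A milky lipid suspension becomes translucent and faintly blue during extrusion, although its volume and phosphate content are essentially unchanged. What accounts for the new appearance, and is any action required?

This is what successful extrusion looks like, and nothing needs correcting. The starting suspension contains multilamellar vesicles, often a micrometre or more across, which scatter all visible wavelengths strongly and so look white. Extrusion converts them into vesicles much smaller than the wavelength of light, typically around 100 nm. These scatter far less overall, and scatter blue more strongly than red. The result is a bluish opalescence, often called the Tyndall effect, and the same sample may look faintly yellow or orange with a lamp directly behind it.

The unchanged volume and phosphate content confirm that the phospholipid has come through, so the clearing isn't due to dilution or loss on the membrane.

You can finish the preparation as usual:

- Complete your planned passes, typically 11 to 21, above the lipid's transition temperature. With a two-syringe extruder, use an odd number so that you collect from the side that never held unextruded material.
- Check by DLS if size matters, since appearance is only a rough guide. A 100 nm membrane usually gives about 100 to 140 nm with a PDI below 0.2.
- Store most formulations at 4 °C, protected from light, and avoid freezing.

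A photograph against a dark background makes a handy reference. If the sample later turns milky again or develops sediment, recheck the size before using it.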